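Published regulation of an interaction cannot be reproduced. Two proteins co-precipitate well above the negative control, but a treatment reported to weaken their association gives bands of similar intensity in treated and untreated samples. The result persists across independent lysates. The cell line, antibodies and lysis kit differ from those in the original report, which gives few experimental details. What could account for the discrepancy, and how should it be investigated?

The likeliest cause is that the treatment is not working equivalently in this cell line. Check an established downstream marker in the same lysates first.

- If the marker does not respond, use fresh reagent and run a dose and time course.
- If it responds, regulation may be lost after lysis through dephosphorylation or reassociation. Add fresh phosphatase inhibitors, shorten capture to an hour, and try crosslinking cells before lysis.
- The blot may hide a modest change. Run a twofold dilution series and normalize partner to recovered bait.
- The antibody may favor an unregulated pool, so try the reciprocal IP. If a scarce kinase acts on an abundant pair, either IP may miss a change confined to kinase-bound complexes, so pull down the kinase and compare the two proteins' ratio.

If these fail, request the authors' protocol and test their cell line alongside yours. An effect only in theirs suggests cell specificity, while none in either calls the report into question.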